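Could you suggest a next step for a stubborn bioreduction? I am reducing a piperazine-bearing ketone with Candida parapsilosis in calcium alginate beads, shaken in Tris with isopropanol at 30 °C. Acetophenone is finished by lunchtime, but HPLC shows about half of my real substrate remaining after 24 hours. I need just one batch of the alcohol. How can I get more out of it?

Try gelling the beads with zinc. The gelling ion affects catalysis, and fresh zinc beads can take sluggish ketones, including amine-bearing ones, substantially further than calcium beads. Zinc sounds too toxic, but its penalty emerges on repeated reuse, which you don't need.

Split one cell-alginate slurry between chilled 2% w/v zinc chloride and calcium chloride. Cure for 12 hours, then wash three times with 50 mM Tris, pH 7.5. Evidence is limited to one strain, so compare conversion at 2, 4, 8 and 24 hours, and confirm enantiomeric excess before scaling.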